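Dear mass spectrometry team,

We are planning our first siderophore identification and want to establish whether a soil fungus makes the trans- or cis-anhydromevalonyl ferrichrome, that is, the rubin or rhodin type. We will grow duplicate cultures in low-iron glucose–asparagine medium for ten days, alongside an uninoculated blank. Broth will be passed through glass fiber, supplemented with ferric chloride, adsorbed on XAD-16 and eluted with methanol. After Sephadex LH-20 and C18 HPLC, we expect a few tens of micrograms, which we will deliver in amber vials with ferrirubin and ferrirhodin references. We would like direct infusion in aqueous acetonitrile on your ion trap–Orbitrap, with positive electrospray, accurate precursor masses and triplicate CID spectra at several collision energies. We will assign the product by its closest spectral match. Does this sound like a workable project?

Ferrirubin and ferrirhodin share a formula and connectivity, so the assignment depends on double-bond geometry surviving from the broth to the moment of fragmentation. Accurate mass can support the composition but cannot choose between them.

The preparation seems unlikely to erase that difference. Added iron captures the siderophore as a stable complex, and resin adsorption, methanol and LH-20 are mild treatments. Light can isomerize conjugated double bonds, but amber vials limit exposure during storage. The uninoculated blank covers contributions from the medium, and tens of micrograms is ample for electrospray.

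Conditions inside the ion trap are much harsher. The ion is heated by many small collisions over milliseconds, while iron holds its three side chains in place and the cyclic backbone resists falling apart. It therefore accumulates considerable energy before fragmenting. Proton migration or iron-mediated radical chemistry can loosen the conjugated double bonds during that interval, allowing both isomers to reach common structures. The cis form might lose anhydromevalonolactone more readily, but that helps only if cleavage outruns isomerization. Changing the collision energy does not ensure this, because the heating remains gradual. Your references could thus give nearly identical spectra, with the closest match decided by small intensity fluctuations or co-isolated impurities. They would reveal the difficulty without resolving it, and infusion could also conceal a mixture.

On a C18 column near room temperature, the complexes retain their geometry, and their different shapes should affect retention. That comparison needs very little material, whereas NMR would require removing the paramagnetic iron and working with a marginal quantity.

I think the project is workable, but I am fairly confident that closest CID match carries a substantial risk of an ambiguous or wrong assignment. Make one change: assign the isomer by LC–MS retention, using conditions that resolve your two references and co-injecting the sample with each. Keep accurate mass and CID as evidence that the product belongs to this isomeric family.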